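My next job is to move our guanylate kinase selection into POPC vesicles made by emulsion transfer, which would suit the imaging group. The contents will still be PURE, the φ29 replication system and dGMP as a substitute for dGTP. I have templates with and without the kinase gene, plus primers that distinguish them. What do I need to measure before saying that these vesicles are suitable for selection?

My first thought is to show that the kinase template replicates and the empty one doesn't, each in its own tube. But that would miss what happens when they are neighbors. In freeze-thawed DOPC/DOPE/DOPG/cardiolipin liposomes, kinase-free DNA passes exactly that control and still amplifies substantially among separately loaded producers. I can't count on the charge of a nucleotide to keep its benefit private.

In that system, 30 mol% cholesterol gives producers around twice the advantage in an equal mixture, with some sharing left over. I'm changing both lipids and preparation method, and the amount of sharing and the value of cholesterol aren't established for my version. I need a direct test.

First, I'll start from fresh membranes containing 30 mol% cholesterol, since the selection still depends on a free nucleotide.

Second, I'll make producer and kinase-free vesicles separately. If I include any freeze-thawing, it must be over before the populations meet, or I could mix their contents myself.

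Third, I'll incubate one portion of kinase-free vesicles alone and another mixed 1:1 with producers. Both get external DNase so that DNA outside the vesicles doesn't contribute.

Fourth, I'll run template-specific qPCR on starting and final samples and divide final by starting copies. Using each tube's own starting value takes care of the dilution on mixing.

Fifth comes the comparison that matters most: does the kinase-free template amplify more with producers than alone? If so, it is being cross-fed, and I don't need to identify the route to say so. I'll also calculate the producers' amplification relative to it in the mixture, remembering that they can win even while feeding others.

I'll schedule the alone and mixed incubations first, and judge the new vesicles on those numbers.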